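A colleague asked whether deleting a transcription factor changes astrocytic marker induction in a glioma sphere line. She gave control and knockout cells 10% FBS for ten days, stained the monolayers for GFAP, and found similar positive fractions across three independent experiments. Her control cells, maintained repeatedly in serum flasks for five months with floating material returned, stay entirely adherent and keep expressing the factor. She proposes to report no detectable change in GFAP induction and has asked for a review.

She should keep the ten-day endpoint and finish the analysis as planned. A short serum experiment misleads when controls flatten, pass through a die-off and then regrow floating spheres, as some H3K27M lines do. Those lines need four to five weeks before counting, with separate harvests because their attached controls can silence the factor. Her controls produce no spheres over months, and their attached cells retain the factor. There is no late floating population to wait for, and her monolayers give a real comparison of cells with and without it.

The usual steps are enough.

1. Confirm loss of the protein in the knockout at the passage used, so that the result cannot be blamed on unedited cells taking over.
2. Check that both genotypes had the same seeding density, serum lot and feeding schedule, since each can affect GFAP.
3. Compare the serum cultures with cells kept in stem medium to show that induction occurred. Use a sample without primary antibody to judge background.
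4. Photograph randomly chosen fields at fixed exposure, and score them blind to genotype with a single threshold.
5. Divide GFAP-positive cells by total nuclei for each culture. Report nuclei per field as well, so that unequal cell loss would be visible.
6. Calculate one value per genotype for each independent experiment. Fields from the same culture are not independent replicates.
7. Subtract the control value from the knockout value within each experiment, and report the mean difference with its confidence interval and the individual points.

If those checks hold, she can state that the deletion did not detectably alter GFAP induction after ten days in this line. The interval will show how large an effect could have been missed. Another month of culture is not needed to support that statement.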